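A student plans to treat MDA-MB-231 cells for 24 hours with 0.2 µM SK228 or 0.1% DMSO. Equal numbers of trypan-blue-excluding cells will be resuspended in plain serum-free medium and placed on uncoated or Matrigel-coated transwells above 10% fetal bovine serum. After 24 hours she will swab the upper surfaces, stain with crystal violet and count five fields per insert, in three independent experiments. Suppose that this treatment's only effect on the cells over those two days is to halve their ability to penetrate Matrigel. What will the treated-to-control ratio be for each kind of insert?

If she ended up with a misleading ratio despite normal-looking vehicle and uncoated controls, I would look first at the Matrigel layer, since uncoated inserts say nothing about its quality. Gaps would let cells cross without invading and pull the ratio towards one. The leak would have to be substantial, though: if a fifth of the control count came through gaps, the ratio would only move from 0.5 to 0.6. Nothing here suggests defective coating.

The other step I would consider is resuspension without SK228. A rapidly reversible effect could fade during the assay, and the controls would not reveal that. But your supposition is that the impairment holds over the two days, so recovery is excluded, as are changes in survival, proliferation and general motility. Loading equal numbers of viable cells therefore gives a fair comparison.

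Finally, an endpoint count can hide slower invasion if nearly all the cells eventually cross. With MDA-MB-231 cells and a proper Matrigel barrier, usually only a minority cross in 24 hours, so the count should track invasive ability reasonably well. Saturation on the uncoated inserts would affect both groups equally.

She should expect a treated-to-control ratio of about 1.0 on uncoated inserts and about 0.5 on Matrigel-coated inserts. Invasion normalised to migration will also be about half of control.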